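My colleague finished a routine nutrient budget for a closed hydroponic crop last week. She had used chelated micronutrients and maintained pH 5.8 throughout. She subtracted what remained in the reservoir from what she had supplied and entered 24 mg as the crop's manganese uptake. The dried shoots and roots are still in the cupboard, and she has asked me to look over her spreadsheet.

Her 24 mg is only an upper bound. The plants might contain all of that manganese or less than half, even with chelate, pH 5.8 and other nutrients balancing. She should weigh and analyze the dried young leaves, mature leaves, stems and roots separately, then sum dry mass times concentration to obtain uptake. Any shortfall should be recorded as unaccounted for, with no presumption that it sits in the roots. Until then, the entry should read "no more than 24 mg," without a blanket correction, because no single factor fits all systems.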